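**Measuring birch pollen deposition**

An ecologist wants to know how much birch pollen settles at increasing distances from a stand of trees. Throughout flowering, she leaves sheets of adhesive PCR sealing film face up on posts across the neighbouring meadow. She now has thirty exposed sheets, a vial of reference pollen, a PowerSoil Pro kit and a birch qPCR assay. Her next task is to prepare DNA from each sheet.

The film should go into the bead tube with its catch. Soaking it in acetone or ethanol and extracting the evaporated wash seems cleaner, but with fungal spores this can erase the qPCR signal. Beating the film recovers roughly as much DNA as extracting loose spores, provided the adhesive stays intact. Bio-Rad Microseal 'B' is suitable.

1. Cut a 3 × 1 cm strip and fold it loosely, joining only the edges so that beads can strike the sticky face.
2. Add it to a PowerSoil Pro bead tube with 800 µL of lysis buffer.
3. Beat at 4.5 m/s for three 45-second cycles with 15-second pauses, then cool on ice. Repeat this step once.
4. Complete the kit protocol, eluting in about 36 µL.

Support for this procedure is limited and concerns fungi, so pollen requires its own validation. Dry tenfold dilutions of reference pollen onto film overnight, and extract them beside matching aliquots without film, unused film and reagent blanks. Divide film copies by no-film copies. Ratios near one justify proceeding to the meadow samples.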